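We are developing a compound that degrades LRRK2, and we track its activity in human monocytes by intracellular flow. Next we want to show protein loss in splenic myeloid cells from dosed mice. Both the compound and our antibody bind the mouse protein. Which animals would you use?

The usual choice is wild types with knockout controls, but even untreated wild types may stain at background, leaving no decline to measure. Mouse macrophages contain roughly fivefold less LRRK2 than human macrophages, which switching clones cannot change.

Dose BAC transgenics overexpressing normal mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages have human-like levels. Subtract matched knockout medians, then compare compound with vehicle. Evidence for this use is thin, so confirm baseline separation first, including some nontransgenic littermates. Report degradation of overexpressed protein, and check native loss by immunoblot.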